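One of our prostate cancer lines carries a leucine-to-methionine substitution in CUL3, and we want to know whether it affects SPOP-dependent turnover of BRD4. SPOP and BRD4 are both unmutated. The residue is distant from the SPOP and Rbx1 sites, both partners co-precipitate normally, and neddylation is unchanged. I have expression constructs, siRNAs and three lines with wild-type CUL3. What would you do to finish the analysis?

The main unknown is whether SPOP still catches BRD4 when this CUL3 is present. An assembled, neddylated ligase can fail at that step, even after a subtle substitution. The precedent is narrow, so let your own measurements decide.

1. Titrate wild-type CUL3 until BRD4 clearly falls without saturating the effect, then match variant and SPOP expression. From normalized BRD4 levels, calculate (vector − variant)/(vector − wild type). One means full activity, and zero means none.
2. Give the binding experiment most care. Treat all three conditions briefly with MG132 so that surplus BRD4 cannot conceal a weak interaction. Precipitate SPOP and quantify BRD4 relative to the SPOP recovered.
3. Use CUL3 and SPOP siRNAs separately in all four lines, confirming depletion. If BRD4 increases everywhere except in the variant line, its pathway is probably already inactive.
4. Verify turnover through half-life, ubiquitination and mRNA, including degron-mutant BRD4 as a negative control. Try rescuing any defect with wild-type CUL3.

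Call the variant neutral for BRD4 only if activity, binding and knockdown response resemble wild type.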